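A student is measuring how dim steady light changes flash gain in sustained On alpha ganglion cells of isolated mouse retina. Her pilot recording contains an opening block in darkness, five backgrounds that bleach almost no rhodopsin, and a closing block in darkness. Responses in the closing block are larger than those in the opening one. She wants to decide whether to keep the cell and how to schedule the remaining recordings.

**Does the increase show that the recording was unstable?**

It does not. In macaque On parasol cells, a nonlinearity holds dark gain slightly below maximum, and prior light appears to weaken it without appreciable bleaching. If mouse cells share this behavior, a stable cell could fail her comparison.

**How should she order future measurements?**

She should obtain every dark response first, in unexposed tissue and at several flash strengths. Next she should measure a dim reference background, revisiting it with unchanged flashes after each test. Gain is the baseline-subtracted response divided by flash strength. Lasting changes in reference gain beyond trial variability justify exclusion. Only the opening dark block should serve for normalizing to darkness.

**Can she borrow the primate reference level?**

The level of 0.05 isomerizations per rod per second is only a starting point, drawn from limited macaque evidence. She should verify that doubling a weak flash doubles the response there and that repeated blocks agree. If dark gain changes after exposure while reference gain holds, light history is the likely explanation.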